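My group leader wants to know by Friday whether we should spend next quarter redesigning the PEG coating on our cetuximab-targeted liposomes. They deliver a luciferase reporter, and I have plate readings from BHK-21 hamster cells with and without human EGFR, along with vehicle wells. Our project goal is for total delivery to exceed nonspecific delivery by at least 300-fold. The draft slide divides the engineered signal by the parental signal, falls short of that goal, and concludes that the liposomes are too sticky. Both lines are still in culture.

I need to block EGFR with free cetuximab in both lines, including the parental cells, before recommending any redesign. The decision rests on the slide's denominator, which may contain delivery through hamster EGFR. Cetuximab misses the mouse receptor, but that does not clear other rodents.

A hamster contribution on the order of 1% of the engineered signal would hardly affect total delivery. Yet it could make up most of the parental signal, making our ratio perhaps tenfold too low. We could spend months trying to remove stickiness that is really the antibody finding its target.

Here is my plan.

1. I will give each line vehicle, liposomes, and liposomes plus free cetuximab. The blocker goes in an hour early and stays throughout. I will start near 80 µg/mL and titrate until inhibition levels off.
2. I will read luminescence, since counting positive cells can hide a small residual. After normalizing to protein and subtracting each line's vehicle blank, I will have unblocked U and blocked B.
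3. For each line, I will calculate receptor-dependent delivery, U − B, and its fraction, (U − B)/U. A reproducible parental difference would point to hamster EGFR.
4. I will check that isotype antibody does not inhibit, that B approaches the signal from irrelevant-antibody liposomes, and whether cetuximab stains the parental cells.
5. I will compare U/B in the engineered line with our 300-fold goal. If B is indistinguishable from blank, I will use the detection limit and report a lower bound.

If that ratio clears the goal, these data give no reason to redesign. If it falls short with a measurable B and a complete block, the coating work is justified.

The evidence for the hamster route is thin and comes from a different kind of particle, and liposomes may have more nonspecific uptake, so I cannot assume the outcome. Naming hamster EGFR definitively would take knockdown or knockout. For now, the slide should label the parental signal "independent of human EGFR."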